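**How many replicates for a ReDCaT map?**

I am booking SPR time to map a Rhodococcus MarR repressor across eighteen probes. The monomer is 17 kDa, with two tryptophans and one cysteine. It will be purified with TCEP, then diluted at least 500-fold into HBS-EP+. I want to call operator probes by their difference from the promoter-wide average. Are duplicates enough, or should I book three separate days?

**Best answer**

Before counting runs, look at what they would all share: a protein that can couple to itself loses its protection just before being weighed. Coupled molecules can add mass wherever they touch down. Because that bias can return in every run, repetition merely makes it more convincing.

Here the protection is TCEP, which you dilute to a trace in a buffer without reductant. The cysteine may then bridge dimers, raising the promoter-wide average until the operator no longer stands out. Three days of close agreement could persuade you that the protein has no sequence preference.

A single cysteine per monomer can make an oxidized MarR repressor respond strongly to all tiles, probably through disulfide-linked multimers, and show its sites only when reduced. How often this happens is unknown, but prevention is cheap.

Add fresh 1 mM DTT to the running and dilution buffers from day one. Spend that day on duplicates at 10, 100 and 1,000 nM, including an unrelated probe. Express responses as a percentage of Rmax, which for one dimer is captured DNA response × (dimer mass/probe mass) × 0.78. Values far above 100% suggest multimers or multiple sites. Use day two to replicate a selective pattern. If the pattern is flat and high, use it to repeat with pre-reduced protein, ahead of any dilution, salt or competitor trials.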